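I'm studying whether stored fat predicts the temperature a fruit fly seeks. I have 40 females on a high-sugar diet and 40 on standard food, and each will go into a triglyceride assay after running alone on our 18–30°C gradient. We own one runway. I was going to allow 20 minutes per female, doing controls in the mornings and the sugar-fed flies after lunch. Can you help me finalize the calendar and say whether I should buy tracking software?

Skip the software, cut each run to three minutes and test both diets together in the afternoon. Long waits are a custom from assays of many flies at once. An individual usually finishes choosing within about three minutes, and its location then is a good substitute for its location at 10 or 20.

This matters because flies favor higher temperatures later in their day. Your present calendar could make sugar appear to cause warmth seeking even if it does nothing. Yet 20-minute runs would fit only about five females into a two-hour session. Short runs remove that obstacle.

Begin with a timing check on spare females from both diets. The three-minute figure has a slim basis in wild-type flies, and your sugar-fed animals may walk more slowly. Score about a dozen per duration at 3, 10 and 20 minutes, and look for flies stranded in the cold. If readings drift enough to blur the diet difference you hope to detect, use the shortest adequate wait for both groups.

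On each test day, give the gradient ten minutes to stabilize. Use Fluon-coated walls and ceiling, unchanging light, a room near 25°C and 50–65% humidity. If you measure by infrared, verify it with a contact probe.

Start at the same point in the flies' mid-afternoon and stop within two hours. Alternate control and sugar-fed females. Put one in, leave her alone for three minutes and note the temperature at her resting place. Collect her into a numbered tube, freeze her for the fat assay and check the gradient before the next.

The number per session is 120 minutes divided by the sum of run and handling times. Allowing two minutes for handling gives 24, so schedule four afternoons with ten females from each diet. If you need more flies, add afternoons and keep the hours fixed.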